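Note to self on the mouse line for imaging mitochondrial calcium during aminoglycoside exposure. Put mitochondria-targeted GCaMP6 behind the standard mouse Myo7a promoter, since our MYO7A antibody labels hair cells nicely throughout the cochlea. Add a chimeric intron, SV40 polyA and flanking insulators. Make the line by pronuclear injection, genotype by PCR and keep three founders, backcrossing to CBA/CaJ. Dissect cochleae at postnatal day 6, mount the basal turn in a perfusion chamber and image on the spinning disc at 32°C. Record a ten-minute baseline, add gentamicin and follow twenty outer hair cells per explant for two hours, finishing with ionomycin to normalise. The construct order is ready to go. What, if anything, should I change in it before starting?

The antibody shows where the endogenous MYO7A protein ends up, under the control of the whole native locus. My construct takes only a promoter fragment from that locus. Regulatory elements in introns or further away may be left behind, so uniform staining does not tell me that the fragment will work in every hair cell.

After pronuclear injection, the DNA will usually integrate as an array at a random site, where it can be silenced or expressed patchily. Insulators and three founders reduce that risk, and the chimeric intron helps expression, but none of them supplies a missing enhancer. PCR will confirm inheritance even if the relevant cells are dark.

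The transcript then has to be abundant specifically in basal outer hair cells at day 6. A short promoter could give convincing fluorescence in inner or vestibular hair cells while being weak in that population. Moving to the apex would be a poor rescue because those cells are less mature and less sensitive to gentamicin. Choosing twenty bright cells from a patchy field could also bias the result.

Once made, the sensor should enter mitochondria with an ordinary targeting sequence, and import should be complete well before any drug-induced depolarisation. Gentamicin should enter through transduction channels, which are functional at the base by this age. Bleaching, matrix pH shifts and an imperfect ionomycin maximum affect interpretation, but they can be handled at the microscope and do not justify holding the order.

Expression is the part I cannot repair after months of backcrossing. Tagging Myo7a itself would capture its regulation, but risks disturbing a protein needed for normal transduction and drug uptake.

I would change the order to a CAG-driven, lox-stop-lox mitochondrial GCaMP6 targeted to Rosa26, and activate it with Atoh1-Cre, which acts well before day 6. Any labelled supporting cells should be separable by optical sectioning. Before extensive backcrossing, I would check the first double-positive litter for mitochondrial fluorescence in basal outer hair cells. I am fairly confident this is the safer design, although failure of the original promoter remains only a risk.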